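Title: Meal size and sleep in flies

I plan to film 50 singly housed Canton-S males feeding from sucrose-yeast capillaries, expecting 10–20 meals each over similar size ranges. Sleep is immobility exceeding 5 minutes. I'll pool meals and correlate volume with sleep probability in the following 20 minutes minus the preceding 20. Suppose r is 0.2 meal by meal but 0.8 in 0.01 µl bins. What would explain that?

I start with what binning does to the scatter. Sleep in any one 20-minute window is erratic, and subtracting another window adds more noise. Averaging meals of similar volume cancels much of that noise while keeping the trend with volume.

I can check whether that is enough. An r of 0.2 means volume accounts for 4% of the variance, leaving 96% unexplained. With n meals per bin, the squared correlation of the bin means should be roughly 0.04 divided by (0.04 + 0.96/n). Reaching an r of 0.8 takes about 43 meals per bin. With 500 to 1,000 meals, that means roughly 12 to 23 bins, which is entirely plausible, although sparse end bins would add scatter.

If the conclusion proved wrong despite clean recordings, I would look first at pooling. Flies that take large meals might also be those that sleep more after eating, producing a trend with no relationship inside any fly. That requires substantial differences in typical meal size between flies. Here they cover similar ranges and contribute similar numbers of meals, and the subtraction removes stable differences in baseline sleep, so I think it unlikely.

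I would also wonder whether a fly standing still at the capillary gets scored as asleep, making longer meals look more soporific. But feeding usually lasts seconds to a minute or so, well short of five minutes, and starting the window at the meal's end avoids counting it.

I would therefore explain the two values by averaging. Larger meals are associated with a greater average rise in sleep, but volume predicts the outcome of a single meal poorly. The 0.8 describes bin means and depends on bin width, so it does not mean that meal size explains 64% of the variation in sleep change. I would report 0.2 with the slope, which should be similar in both analyses, and use the binned plot as an illustration.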